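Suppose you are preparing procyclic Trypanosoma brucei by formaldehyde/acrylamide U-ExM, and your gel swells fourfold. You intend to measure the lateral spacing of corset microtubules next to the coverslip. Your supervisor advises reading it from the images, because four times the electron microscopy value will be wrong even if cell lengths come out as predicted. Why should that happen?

**How far off is the prediction?**
The corset spacing is about a quarter wider, although cell length and axoneme diameter follow the gel.

**What causes this?**
Probably structures of different composition expand by different amounts. A low EM reference or spreading of cells against the glass could also explain it.

**What should you do?**
Measure directly, which works under all three explanations. Fourier-transform flat patches, search the entire spectrum and take the reciprocal of the strongest periodic band's frequency. Report that expanded spacing together with your gel factor of four.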